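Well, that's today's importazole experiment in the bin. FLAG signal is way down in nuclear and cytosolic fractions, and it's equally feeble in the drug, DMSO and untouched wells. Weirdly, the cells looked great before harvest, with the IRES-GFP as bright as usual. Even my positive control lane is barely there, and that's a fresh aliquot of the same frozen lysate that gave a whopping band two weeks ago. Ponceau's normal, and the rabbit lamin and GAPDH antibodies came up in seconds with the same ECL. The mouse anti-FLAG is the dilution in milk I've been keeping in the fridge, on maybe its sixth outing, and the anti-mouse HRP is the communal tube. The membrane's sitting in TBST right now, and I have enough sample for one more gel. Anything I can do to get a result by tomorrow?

Yes, reprobe that membrane today. The weak positive control points to detection, most likely exhausted anti-FLAG, with the communal secondary next in line.

1. Spot 1 µL of diluted anti-mouse HRP on scrap membrane beside your anti-rabbit and add ECL. A weak spot implicates the secondary, though a bright one only proves the HRP works.
2. Reblock for 30 minutes without stripping, then add fresh anti-FLAG (1:1,000 for M2) for two hours at room temperature or overnight at 4 °C.
3. Wash, then use a different, proven anti-mouse HRP for an hour, without azide. Cover the lamin and GAPDH bands if they swamp the exposure.

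If the control stays faint, dot blot that lysate with a borrowed anti-FLAG, and only run your last gel once that lights up.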